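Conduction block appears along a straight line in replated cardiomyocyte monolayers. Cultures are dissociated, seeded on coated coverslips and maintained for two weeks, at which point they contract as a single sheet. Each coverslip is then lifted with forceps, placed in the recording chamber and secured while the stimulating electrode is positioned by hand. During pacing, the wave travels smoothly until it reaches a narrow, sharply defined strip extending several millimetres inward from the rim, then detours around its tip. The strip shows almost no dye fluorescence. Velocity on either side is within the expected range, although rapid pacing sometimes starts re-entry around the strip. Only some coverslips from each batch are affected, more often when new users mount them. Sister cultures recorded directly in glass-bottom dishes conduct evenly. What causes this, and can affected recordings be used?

The strip is most likely a scratch made during mounting, usually by a forceps tip. Missing cells explain the absent fluorescence, and the wave pivots around the end of the gap, allowing re-entry at fast rates. The link to new users and the normal sister cultures both point to handling.

A dragged electrode or the chamber hold-down can do the same. Photograph coverslips under phase contrast before lifting, after securing and after electrode placement to identify the step, checking also for cracked glass. Grip only the outermost edge at a marked position, raising it first with a bent needle, and lower the electrode with a micromanipulator. New users should practise on spares. If damage persists, record in glass-bottom dishes.

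Affected recordings can provide conduction velocity and action potential or calcium transient duration from intact regions during 1:1 pacing. Mask the strip with a margin of about 1 mm, omit the area where the wave detours, and confirm that a wider mask leaves the results unchanged. Values should also agree with undamaged coverslips from the same batch.

Exclude these coverslips from measures of arrhythmia inducibility, conduction heterogeneity and maximum capture rate, because the injury itself affects those outcomes. Apply the same rule across groups, blind to treatment, and report the number excluded.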